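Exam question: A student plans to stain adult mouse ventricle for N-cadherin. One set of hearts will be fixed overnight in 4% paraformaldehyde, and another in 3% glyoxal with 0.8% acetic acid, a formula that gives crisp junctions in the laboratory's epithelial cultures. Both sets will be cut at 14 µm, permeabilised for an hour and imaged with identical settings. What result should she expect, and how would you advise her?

Model answer: Her expectations for the second formula rest on its performance in different material. A mixture's success does not reveal which components are responsible, or whether all of them will be tolerated in a new setting. Each additive therefore becomes an open question when the specimen changes.

This reasoning identifies acetic acid as something to check, but cannot predict its effect. That has to be known from mouse heart itself, where the evidence is sparse and the cause unknown. At 0.8%, the acid lowers N-cadherin signal-to-noise about sixfold, bringing glyoxal down to the level of overnight paraformaldehyde. She should expect two similarly poor sets of images, from which she might wrongly infer that the fixative makes no difference.

She should make plain 3% glyoxal her starting condition, mixing 3.75 mL of 40% stock with 46.25 mL of PBS and recording the pH. Hearts should be perfused with PBS and then fixative, and immersed overnight at 4°C. She should also add a 15-minute paraformaldehyde control, because the overnight control alone flatters glyoxal. Peak-to-valley ratios across the discs should then favour the plain solution clearly over her acidified one, which belongs in the experiment only as a test of the additive.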